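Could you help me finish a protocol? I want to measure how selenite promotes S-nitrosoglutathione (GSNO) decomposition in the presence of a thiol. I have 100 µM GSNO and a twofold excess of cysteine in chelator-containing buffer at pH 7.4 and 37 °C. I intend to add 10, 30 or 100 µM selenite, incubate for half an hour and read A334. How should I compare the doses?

Your lowest dose, 10 µM, is already enough for absorbance to fall and then come back. Expect GSNO to be gone in five or six minutes, followed by secondary product absorbance that levels off well before your reading. A finished reaction could look half done, and your fastest dose could look weakest. An A500 correction will not rescue it.

Follow each reaction continuously instead. Take a spectrum of GSNO, add selenite and then cysteine, and rescan every 30 seconds throughout the incubation. Plot A = A334 − A500, find its minimum, and report (A_start − A_min)/A_start with the time reached. Any rebound makes this a lower bound, so also look for disappearance of the 334 nm band. A rise in raw A480 reveals the products.

All three doses will probably go to completion. Rank them by b from A(t) = c + a·exp(−bt), fitted to the decline only, and add doses of 0.5–3 µM, where extent is easier to read.

Include controls lacking selenite and lacking GSNO. The latter displays product absorbance but may not be valid for subtraction.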